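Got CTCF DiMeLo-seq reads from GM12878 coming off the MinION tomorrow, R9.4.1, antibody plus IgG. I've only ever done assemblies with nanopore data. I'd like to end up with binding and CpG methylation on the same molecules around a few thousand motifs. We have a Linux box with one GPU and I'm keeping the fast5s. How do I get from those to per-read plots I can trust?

I'd call the two marks separately. Megalodon's all-context model reports both, but nearby 6mA shifts the current and degrades its CpG calls, which can fake a relationship between binding and methylation. Nanopolish and nanoHiMe tolerate this much better.

- Basecall with Guppy's high-accuracy model and align to GRCh38 with minimap2. Sort and index the BAM.
- Choose motifs within strong ENCODE GM12878 CTCF peaks, orient them by strand, and keep unbound motifs for comparison. Select overlapping reads to save time.
- Run `nanopolish index`, then `nanopolish call-methylation`. Treat log-likelihood ratios ≥ 1.5 as methylated and ≤ -1.5 as unmethylated, dropping the rest.
- Call 6mA in 50 bp windows with nanoHiMe, starting at a stringent log-likelihood ratio of 32 and tuning against IgG.
- For finer pooled footprints, get individual adenines from Megalodon with Rerio's res_dna_r941_min_modbases-all-context_v001, `--mod-motif Y A 0` and mod_mappings output. Start at probability 0.75, raising it until IgG background is low. Megalodon is retired and needs a compatible GPU Guppy build, so test a few files first.
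- Join calls by read ID and position, and plot 1 kb either side. The dimelo package plots Megalodon's BAMs, after modkit update-tags if needed. Expect a central footprint, flanking nucleosome periodicity and much weaker IgG signal.

Compare CpG calls with IgG and public bisulfite data, separately inside and outside peaks. If agreement falls near adenine calls, mask CpGs within about 5 to 10 bases and check that your conclusion survives.

One flow cell gives only a few reads per site, so pool across motifs. For individual loci, you'll need enrichment or more flow cells.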